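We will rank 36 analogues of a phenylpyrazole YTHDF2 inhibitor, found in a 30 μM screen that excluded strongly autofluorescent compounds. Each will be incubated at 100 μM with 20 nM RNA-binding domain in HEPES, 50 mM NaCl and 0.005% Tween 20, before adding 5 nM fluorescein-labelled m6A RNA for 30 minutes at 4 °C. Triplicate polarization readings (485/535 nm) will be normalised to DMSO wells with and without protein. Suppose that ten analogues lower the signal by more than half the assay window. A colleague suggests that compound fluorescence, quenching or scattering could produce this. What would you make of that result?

At 100 μM, compound exceeds probe 20,000-fold, so optical interference deserves a calculation. Halving the window by adding depolarised light requires emission roughly equal to the probe's, or about 0.005% of fluorescein's brightness per molecule. A coloured analogue or impurity could manage that, and the original filter does not cover new compounds. However, ordinary phenylpyrazoles absorb in the ultraviolet, making ten such cases at 485 nm unlikely.

The other optical effects fit poorly. Absorption attenuates both polarisation channels and largely cancels, collisional quenching is negligible at this concentration, and scattering usually raises polarisation.

Aggregates could sequester 20 nM protein, since the Tween, at roughly 40 μM, offers only partial protection. That may affect the greasiest analogues, but ten actives are unsurprising among relatives of a 30 μM hit tested at threefold higher concentration.

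The likeliest reading is that most of the ten really reduce RNA binding. Check total intensity from the existing readings, and run compound-only and compound-plus-probe wells to remove exceptions. Then titrate the actives, also with more detergent, to order them, because IC50 values of 3 and 10 μM would give nearly indistinguishable inhibition here, roughly 97% and 91%.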